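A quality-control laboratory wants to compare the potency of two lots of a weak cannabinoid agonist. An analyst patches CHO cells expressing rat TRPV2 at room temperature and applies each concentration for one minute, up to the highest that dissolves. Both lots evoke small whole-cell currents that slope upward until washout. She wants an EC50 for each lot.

The upward slope at washout is the telling detail, because it means neither lot has reached steady state.

**Would a larger signal solve this?**

It would not. Previous heat activation strongly sensitizes rat TRPV2, yet room-temperature responses can remain unfinished after minutes. Solubility also rules out higher doses.

**How should she record?**

She should combine heat priming with warm recording. Using calcium-free solutions and one cell per coverslip, she holds at −70 mV and heats once, without agonist, to about 60 °C at 5 °C/s. She then maintains 42 °C, below the heat threshold, takes a baseline, and lets each ascending concentration plateau. Vehicle and untransfected controls get the same heating.

**What can she compare?**

She can compare apparent EC50 values for primed channels at 42 °C. At each voltage, she subtracts the warm baseline and fits I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h. The method is little tested, so she must verify flattening both over time and across the top concentrations.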